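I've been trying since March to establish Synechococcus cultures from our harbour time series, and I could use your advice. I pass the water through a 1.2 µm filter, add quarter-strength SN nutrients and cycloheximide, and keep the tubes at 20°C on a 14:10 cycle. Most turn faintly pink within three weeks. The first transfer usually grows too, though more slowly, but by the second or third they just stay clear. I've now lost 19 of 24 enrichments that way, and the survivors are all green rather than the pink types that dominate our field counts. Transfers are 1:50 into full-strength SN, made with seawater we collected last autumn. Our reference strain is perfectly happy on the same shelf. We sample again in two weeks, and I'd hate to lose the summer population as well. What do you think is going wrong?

My best bet is that the transfers are too harsh. You quadruple the nutrients while diluting a faint culture fiftyfold, which favours tough green strains, and your reference strain is already adapted to SN. I'd consider these causes, in order:

1. The medium is too rich. Many fresh pink isolates dislike full SN, so stay at quarter strength, with a parallel set at one tenth. Add 20 to 50 µM ammonium, since some use nitrate poorly or not at all.

2. The inoculum is too small. Sparse cells are vulnerable to peroxide and light. Transfer 1:5 while the colour is still deepening, and shade the tubes to about 10 to 20 µmol photons/m²/s.

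3. The autumn seawater is inhibitory. Your enrichments start in their own fresh water, which each transfer dilutes away, and storage or autoclaving can introduce contaminants. Collect extra water next trip, filter it at 0.2 µm, and store it cold and dark in acid-washed polycarbonate.

4. Grazers or phage are carrying over. This is likelier if tubes colour up and then clear suddenly. Look for small flagellates, and keep cycloheximide through two transfers if you find them. For phage, early dilution to extinction is your best chance.

To separate the first three, take any tube that is still pink, or your next enrichments, and compare quarter against full SN, in fresh and autumn water, at 1:5 and 1:50. That is sixteen tubes in duplicate. Phycoerythrin fluorescence or cell counts should show trends within ten days, well before your eyes can. The green survivors won't be a useful stand-in.

For the summer samples, make fresh water, quarter strength and 1:5 transfers your default, and keep every parent tube until its daughter has been transferred successfully. Also start a tenfold dilution series on sampling day, so the abundant pink cells get tubes free of green competitors. If greens still take over, try green filtered light or sort cells by their orange fluorescence.

If you can get a helper bacterium such as Alteromonas, direct plating is a useful backup. Embed 100,000 helpers/mL in your medium with 0.3% low-melting agarose and lay a 0.2 µm polyethersulfone filter on top. Spot on 10 µl drops of 0.8 µm filtered harbour water, dry them completely and incubate for up to six weeks. The helpers support lone cells through the filter, letting you pick pink colonies directly. Not every strain grows this way, so keep the tubes going too.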